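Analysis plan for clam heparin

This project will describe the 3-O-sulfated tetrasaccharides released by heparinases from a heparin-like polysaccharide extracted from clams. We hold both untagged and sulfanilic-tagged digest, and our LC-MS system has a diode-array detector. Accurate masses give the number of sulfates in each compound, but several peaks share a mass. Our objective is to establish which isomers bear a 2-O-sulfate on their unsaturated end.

Assignments will rest on Δ4,5 2-O-sulfatase. The customary inference from Δ4,5-glycuronidase resistance would overcall sulfation, because that enzyme often leaves 3-O-sulfated tetrasaccharides intact even when the position is free. How often it does so in clam material is uncertain, and we will check using a separate aliquot.

1. We will dilute 100 µL of tagged digest three- to fivefold in 5 mM sodium phosphate, pH 7.0, and apply 20 milliunits of sulfatase for 24 hours at room temperature. Untreated digest and a known 2-O-sulfated tetrasaccharide will serve as controls.

2. A positive result will require depletion at 265 nm and growth of a product 79.96 Da lighter. Its retention must differ, which excludes sulfate loss in the ion source.

3. We will pair isomers with products by balancing losses against gains across fractions with different isomer proportions.

4. We will compare untagged spectra with sulfated and unsulfated references under identical conditions, looking for the roughly 2 nm blue shift near 232 nm that marks terminal 2-O-sulfation.

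5. We will assign the position only when enzyme and spectrum agree. Important new structures will be confirmed by NMR.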